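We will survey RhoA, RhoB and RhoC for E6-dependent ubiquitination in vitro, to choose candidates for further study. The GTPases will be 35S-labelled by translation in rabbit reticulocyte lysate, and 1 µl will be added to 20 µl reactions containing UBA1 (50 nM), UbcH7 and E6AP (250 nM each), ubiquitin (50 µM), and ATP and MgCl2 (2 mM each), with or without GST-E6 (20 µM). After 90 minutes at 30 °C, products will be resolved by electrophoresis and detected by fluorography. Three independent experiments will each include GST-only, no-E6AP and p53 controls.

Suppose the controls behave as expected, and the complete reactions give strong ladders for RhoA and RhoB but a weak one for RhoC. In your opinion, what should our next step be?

If these candidates eventually disappointed me, I would look first at what came in with the labelled protein. Reticulocyte lysate could supply an adaptor that links a GTPase to E6-E6AP, and the omission controls would still look right. But the lysate is only about 5% of the reaction, while the ligase and E6 are abundant, so an adaptor would have to work efficiently after considerable dilution. I cannot exclude that, but it would change the claim of direct recognition, and the GTPases would still be E6-dependent candidates, which is all this survey asks.

I would also wonder whether 20 µM E6 drives E6AP to modify bystanders over 90 minutes. The p53 control shows activity without testing selectivity. However, indiscriminate modification should also give a strong ladder on RhoC, which is roughly 90% identical to RhoA. Its weak response argues for some discrimination, provided I compare the fraction converted so that poorer translation cannot explain it. Differences in folding or accessible lysines could contribute, so I would rank RhoC lower without declaring it a non-substrate.

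I would take RhoA and RhoB forward, keeping RhoC as a comparator. My next step would be to test whether E6 increases their ubiquitination in cells, using denaturing ubiquitin pull-downs with proteasome inhibition, and whether E6AP depletion removes that increase. Alongside this, I would titrate E6 downwards against purified GTPases to learn whether recognition is direct and persists at lower concentrations.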